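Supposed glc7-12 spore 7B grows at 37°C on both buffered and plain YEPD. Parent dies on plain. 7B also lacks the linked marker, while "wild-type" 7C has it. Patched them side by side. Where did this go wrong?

Most likely 7B and 7C were swapped during picking or patching, since both marker and growth say that 7B is wild type.

1. Streak both on plain YEPD at 25°C and 37°C beside the two parents, and recheck the marker. If 7C is marked and temperature-sensitive, it's your glc7-12 spore.
2. Repick all four spores from the dissection plate and score them likewise. Both traits should segregate 2:2 together. If the original 7B is the mutant, the patches were swapped. Otherwise, check your scoring sheet.
3. If both grow at 37°C, sequence GLC7 to check for a crossover or a suppressed allele, or simply use another tetrad.

Freeze a verified single colony, and repeat the buffered test with it, as 7B's growth isn't evidence of rescue.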